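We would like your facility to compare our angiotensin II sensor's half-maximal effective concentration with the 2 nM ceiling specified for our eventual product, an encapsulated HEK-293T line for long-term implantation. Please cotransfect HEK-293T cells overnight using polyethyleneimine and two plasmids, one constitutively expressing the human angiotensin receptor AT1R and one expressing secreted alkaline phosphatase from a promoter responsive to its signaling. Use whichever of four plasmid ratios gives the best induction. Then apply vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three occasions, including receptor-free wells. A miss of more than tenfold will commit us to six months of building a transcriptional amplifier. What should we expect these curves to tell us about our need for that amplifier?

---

Angiotensin II binds AT1R with roughly nanomolar affinity, so 2 nM is plausible, but a reporter's half-maximal concentration also depends on the cell. When receptors are plentiful relative to what the downstream pathway needs, low occupancy gives a half-maximal response. When receptors or coupling are limiting, more peptide is required.

That makes the transfection format important. Polyethyleneimine delivers widely varying plasmid numbers, and the secreted phosphatase sums output across all those cells. Heavily loaded cells can dominate, with leaky promoters and many reporter copies competing for transcription factors. Choosing the ratio with the best induction optimizes response size, which need not optimize sensitivity. Your implant will need stable integration, with different copy numbers and chromatin, and you can select its clone for sensitivity. Its midpoint could move in either direction, plausibly by enough to cross your decision threshold. For example, a transient value of 30 nM would trigger the amplifier, whereas a clone just fivefold more sensitive would sit at 6 nM and would not.

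Peptide loss could add to this. Peptidases from cells and any serum degrade angiotensin II, so exposure over 24 hours may fall below the nominal dose, making the sensor look less sensitive than it would under continuous supply.

Curve fitting and specificity worry me much less. Your range extends over three orders of magnitude on either side of 2 nM, three independent runs should resolve a tenfold difference, and receptor-free wells will reveal responses that do not require the introduced AT1R.

Expect these curves to show whether the circuit works and how sensitive the transient mixture is. I am fairly confident they cannot establish your need for an amplifier, and the risk is spending six months on a shortfall that clone selection would remove. Run them as a pilot, but base the commitment on a panel of stable clones, tested with the peptide replenished during exposure.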